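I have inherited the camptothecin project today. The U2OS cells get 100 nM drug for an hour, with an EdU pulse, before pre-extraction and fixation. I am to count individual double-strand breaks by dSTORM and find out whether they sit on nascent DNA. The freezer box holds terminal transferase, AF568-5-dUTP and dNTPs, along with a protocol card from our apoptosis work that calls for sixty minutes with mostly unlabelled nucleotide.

What does my count require? Each end must receive at least one dye. The card never had to achieve that, since a dying nucleus glows even when many ends are missed. If the transferase prefers natural nucleotides, as it seems to, that mixture will give me some completely dark tails.

So I will reverse the proportions and wait longer: 50 µM dye-dUTP against 10 µM total dNTPs, for 12 hours at 37 °C, humid and shielded from light. Each coverslip needs about 4 µL of kit enzyme in 100 µL of reaction buffer. The EdU click comes after three PBS washes and half an hour of blocking.

The mechanism is only inferred, and I cannot say how much the card would miss. I will titrate dNTPs and time on identically treated cells, looking for a plateau in background-subtracted counts with little signal when enzyme is omitted.

For location, I will divide observed EdU overlaps by the mean from about 20 random repositionings within each nucleus. Replication sites exceed chance even without drug, so untreated cells are my baseline.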